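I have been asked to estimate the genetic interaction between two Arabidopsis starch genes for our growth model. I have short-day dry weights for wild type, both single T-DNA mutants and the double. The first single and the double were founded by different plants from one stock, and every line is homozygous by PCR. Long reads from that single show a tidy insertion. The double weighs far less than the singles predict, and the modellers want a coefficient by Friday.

The arithmetic is easy. On log weights, I take double plus wild type minus both singles. But anything else peculiar to the double lands in that coefficient.

Our reads describe only the single. A PCR-homozygous stock can hold several structures around one insertion, all giving identical bands, so the double could have inherited a large adjacent duplication that went unnoticed during long-day propagation.

I therefore need long reads from every line, using the seed generation we weighed. I will assemble the insertion loci separately and plot depth, divided by the genome-wide median, for several hundred kilobases on each side. About 1 is normal, 1.5 suggests a heterozygous duplication and 2 a homozygous one. Split reads will give breakpoints and orientation.

If a variant appears, I will test whether low weight cosegregates with it. Rebuilding the double with an independent allele of the first gene will test the interaction itself. I cannot say how often relatives differ, so Friday's coefficient is provisional, with the double's flanking structure marked undetermined.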